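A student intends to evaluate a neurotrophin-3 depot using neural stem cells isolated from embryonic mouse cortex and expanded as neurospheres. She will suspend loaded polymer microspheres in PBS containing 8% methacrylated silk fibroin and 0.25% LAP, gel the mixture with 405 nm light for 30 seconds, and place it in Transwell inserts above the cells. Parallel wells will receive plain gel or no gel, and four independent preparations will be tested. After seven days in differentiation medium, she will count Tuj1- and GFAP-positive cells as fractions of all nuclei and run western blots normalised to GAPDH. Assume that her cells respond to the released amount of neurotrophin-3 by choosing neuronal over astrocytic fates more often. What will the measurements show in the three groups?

I begin with what reaches the cells. The gel sits in an insert, so they encounter only what diffuses out of it, and its stiffness and surface cannot directly steer their fate. Neurotrophin-3 passes readily through the membrane pores, and I am told that the amount released is enough to favour neurons.

I wonder whether leftover photoinitiator could distort the counts by killing one cell type preferentially. LAP at 0.25% is about 8.5 mM in the gel, and a roughly tenfold dilution into the medium would bring it below 1 mM, falling further with medium changes. The cells are not present during illumination, so they escape the short-lived radicals. Substantial selective killing seems unlikely, and it would show up as a difference between plain gel and no gel.

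I also consider whether the fractions could mislead. Undifferentiated stem cells can express GFAP, and better neuronal survival can raise the Tuj1 fraction without any change in fate. These points limit what the markers alone prove about mechanism, but here the fate shift is assumed. After seven days in differentiation medium, young neurons and astrocytes should both be readily detectable, and residual progenitors would more likely soften the GFAP difference than reverse it.

I therefore expect the loaded gel to give the highest fraction of Tuj1-positive cells and the lowest fraction of GFAP-positive cells. The westerns should agree, with more Tuj1 and less GFAP relative to GAPDH, although the fold changes need not match the counts because protein per cell also varies. Plain gel and no gel should look much alike, with fewer neurons and more astrocytes. All three groups will remain mixed cultures, and astrocytes may still outnumber neurons even with the depot.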